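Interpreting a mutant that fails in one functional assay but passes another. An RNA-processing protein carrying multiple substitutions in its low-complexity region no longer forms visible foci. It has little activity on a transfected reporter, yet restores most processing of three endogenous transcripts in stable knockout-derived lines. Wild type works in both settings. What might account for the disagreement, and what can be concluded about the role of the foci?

Most likely the mutant is partly active, and the two assays demand different amounts of activity. A transfected reporter can flood the cell with substrate and expose a defect that is hidden on less abundant endogenous transcripts.

The explanations worth testing, likeliest first, are these:

1. The reporter exceeds the mutant's capacity. Titrate reporter DNA over a 10- to 100-fold range with total DNA constant, or integrate it at single copy. The gap from wild type should narrow at low substrate levels.
2. Protein levels differ between settings. Stable lines may overexpress the mutant enough to compensate. Compare both proteins with the endogenous level by western blot, check localization, and repeat at matched expression.
3. The substrates have different requirements. The reporter may have weak processing signals or need a partner that binds the mutated region, while native transcripts get help from flanking sequences and other factors. Build a reporter from one rescued transcript, and use RNA-seq to look for sensitive endogenous targets.
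4. The stable lines have adapted, perhaps by upregulating a paralog. Confirm that empty-vector lines cultured in parallel remain defective, then test independent pools or acute induction.

The quickest discriminating experiment is to transfect a reporter dilution series into the stable lines and measure reporter and endogenous processing in the same samples. If the disagreement persists, differences in protein expression or cell history alone cannot explain it.

Provided foci are also absent in those rescued lines, you can conclude that visible foci are not required for most processing of these three transcripts under these conditions. They could still matter for speed or for other targets, and assemblies below the resolution limit may remain. Steady-state RNA can hide slower processing, so nascent RNA labeling is a useful follow-up.

The reporter failure does not show that foci are needed, because the substitutions could independently impair RNA or partner binding. That claim would need several distinct mutants in which activity tracks foci, ideally with rescue by an unrelated condensing domain. If the mutant changes several residue types, mutate each separately, since even different aromatics can have different jobs. One narrower mutant that lacks foci but processes the reporter would argue against a need for foci there too.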